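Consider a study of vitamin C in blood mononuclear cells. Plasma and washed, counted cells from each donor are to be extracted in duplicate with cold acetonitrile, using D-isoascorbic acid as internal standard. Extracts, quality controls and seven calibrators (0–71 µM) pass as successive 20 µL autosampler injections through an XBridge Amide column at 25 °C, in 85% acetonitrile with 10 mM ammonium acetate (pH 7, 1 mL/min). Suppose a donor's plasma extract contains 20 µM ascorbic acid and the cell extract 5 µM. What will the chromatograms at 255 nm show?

At pH 7, ascorbate and isoascorbate are both anions that absorb strongly at 255 nm, and I expect an amide column in 85% acetonitrile to retain them well beyond the solvent front. My first question is whether they could merge, since the detector cannot distinguish them. They are diastereomers, however, so they need no chiral phase, and strongly retaining hydrophilic interaction conditions like these suit their separation. The acetonitrile-rich extracts should also keep peak shapes reasonable.

Next I wonder whether the cell extract is too dilute. A 20 µL injection at 5 µM delivers 100 pmol. Spread over roughly half a millilitre, with an absorptivity of around 10,000 per molar per centimetre, that gives roughly 2 mAU, small but comfortably above ordinary detector noise.

I also consider oxidation while vials wait, as there is no acid stabiliser. Cold extraction removes most protein, and isoascorbate oxidises much like ascorbate, so moderate losses should largely cancel in the ratio. A long, warm queue could matter, but it would show as shrinking internal standard peaks in the quality controls.

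I therefore expect two resolved peaks in both extracts, with isoascorbate probably just ahead of ascorbate, at retention times matching the calibrators. The plasma ascorbate peak should have about four times the area of the cell peak, relative to equal internal standard concentrations, and both fall within the calibration range. There will also be solvent-front material and probably other matrix peaks, such as urate in plasma.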